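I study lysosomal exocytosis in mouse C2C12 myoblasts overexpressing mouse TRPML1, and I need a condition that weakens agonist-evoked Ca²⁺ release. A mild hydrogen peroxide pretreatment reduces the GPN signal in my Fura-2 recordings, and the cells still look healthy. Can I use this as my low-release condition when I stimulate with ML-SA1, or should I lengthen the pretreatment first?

Measure the ML-SA1 response before doing either, because you may have made a high-release condition. Oxidants leave mammalian TRPML1 more likely to open. The resulting leak can lower the content that GPN reports, yet agonist-driven flux depends on the product of channel number, open probability and driving force. Easier opening can more than repay a partial loss of Ca²⁺, including in overexpressing cells.

Titrate ML-SA1 until control responses have room to grow. Then test it and GPN on different coverslips from one plating, using zero-Ca²⁺ saline plus 1 mM EGTA. For each, divide the rise above baseline after peroxide by the rise after vehicle. If GPN drops while ML-SA1 climbs, suspect a tonically active channel and choose another way to suppress release. Longer exposure might empty the store, but would not show that the channel was inhibited.

The balance in myoblasts is uncertain, and GPN can recruit ER Ca²⁺ too. Confirm by patching whole endolysosomes and asking whether peroxide raises basal current and whether 5 mM N-acetylcysteine prevents that rise.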